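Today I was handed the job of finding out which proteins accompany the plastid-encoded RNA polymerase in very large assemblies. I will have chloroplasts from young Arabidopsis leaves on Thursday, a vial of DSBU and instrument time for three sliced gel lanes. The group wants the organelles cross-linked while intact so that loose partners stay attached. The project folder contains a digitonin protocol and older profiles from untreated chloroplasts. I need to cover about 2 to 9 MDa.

My instinct is to reuse that protocol, but it suits chloroplasts that have not been cross-linked. After DSBU, getting material into solution becomes the bottleneck, and digitonin would leave most of it behind. My fallback, DDM, would bring out little beyond 2 MDa, and Triton would be only a partial improvement. Since the partners will be covalently tied, I can afford 1% SDS. That is the choice that matters most.

I will set the suspension to 0.3 µg chlorophyll per µL and give it 1 mM DSBU, with DMSO at 10%, for two hours at room temperature. Next I will add an equal volume of 2% (w/v) SDS made up in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. It stands for 20 minutes at room temperature before a two-minute spin at 20,000 × g.

Each lane of the large-pore gradient gel gets extract corresponding to 20 µg chlorophyll. SDS charges the proteins, so I need no Coomassie, and my cathode buffer gets 0.1% SDS instead of dye. The voltage climbs from 0 to 100 V in 45 minutes, then to 460 V across 18 hours.

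One lane must be an SDS extract without DSBU, to tell me whether the heavy signal depends on linking. Pale staining should not put me off, because summed iBAQ and cross-links per slice are the useful measures. If those disappoint, I will vary DSBU between 0.5 and 5 mM with the detergent unchanged.

The polymerase may appear several times heavier than in the old profiles. That could mean fuller extraction or different migration, so I will write "apparent mass". I want its known subunits clustering together and interprotein links backing any newcomers, though unlinked candidates remain possible. The approach has had little testing, and I cannot claim that what I recover is native or active.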